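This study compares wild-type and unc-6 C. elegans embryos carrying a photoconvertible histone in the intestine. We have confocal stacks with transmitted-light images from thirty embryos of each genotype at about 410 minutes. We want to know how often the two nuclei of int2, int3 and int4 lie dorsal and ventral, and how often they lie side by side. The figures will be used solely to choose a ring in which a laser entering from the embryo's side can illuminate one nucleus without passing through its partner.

We will score the nuclei directly in the existing stacks. Nuclear positions mislead when they stand in for rotation of the cells, because a left/right cell pair can hold dorsal and ventral nuclei. That question requires membrane boundaries scored against the midlines. Here the figures serve only to aim a laser at nuclei, so nuclear position is itself the quantity needed.

1. We will confirm each embryo's stage from its transmitted-light image and exclude stacks that are blurred by movement or omit part of the anterior gut. Exclusions will be counted for each genotype.
2. We will code the files to conceal genotype, check the voxel calibration, and orient each stack along the embryo's body axes.
3. We will identify the int2, int3 and int4 pairs by their order behind the four int1 nuclei. Pairs that cannot be assigned confidently will be listed as uncertain.
4. We will mark the centre of each nucleus and measure its diameter.
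5. In transverse view, we will measure the acute angle between the left/right axis and the line joining the centres. Pairs above 45 degrees will be classed as dorsal/ventral, and the rest as side by side.
6. In side view, we will calculate clearance as the projected distance between the centres minus the sum of the two radii. A positive value means that the nuclei do not overlap along the beam axis.
7. For each ring and genotype, we will report the dorsal/ventral proportion with a 95% binomial confidence interval, together with the distribution of clearances. Each embryo will contribute one observation per ring.
8. We will select the ring with the most consistently generous clearance in both genotypes. Because the beam widens away from its focus, we will check in a few embryos that the partner stays unconverted.

The results will be reported as nuclear arrangements, and no additional reporter is required.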